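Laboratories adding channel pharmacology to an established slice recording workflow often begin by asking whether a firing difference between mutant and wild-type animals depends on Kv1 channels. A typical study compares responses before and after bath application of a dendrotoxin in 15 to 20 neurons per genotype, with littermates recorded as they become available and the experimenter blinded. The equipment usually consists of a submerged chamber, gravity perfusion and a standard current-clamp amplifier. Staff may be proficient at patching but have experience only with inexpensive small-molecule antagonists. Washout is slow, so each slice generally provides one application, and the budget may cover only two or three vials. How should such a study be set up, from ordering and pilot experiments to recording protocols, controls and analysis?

Use 100 nM alpha-dendrotoxin, which blocks channels containing Kv1.1, Kv1.2 or Kv1.6, and test whether its effect differs between genotypes. Choose dendrotoxin-K if the hypothesis concerns Kv1.1 specifically. Each 20 mL application needs about 14 micrograms, so 40 recordings plus pilots require roughly 0.7 mg, ideally from one lot. Recirculating 10 mL with a small pump halves that.

Dissolved toxin may weaken even when frozen, hiding a Kv1 contribution. Keep each vial dry until animals are ready, log when you dissolve it and use it on both genotypes within about four weeks. That limit is only a precaution, and older stock is usable if it still works on a known responder.

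Unlike most small molecules, the peptide sticks to surfaces. Freeze single-use 100 micromolar aliquots in low-binding tubes, and include 0.1% BSA in both baseline and toxin solutions, bubbling gently to limit foam. Pilot on three or four wild-type cells to establish the time to plateau, usually 10 to 20 minutes. If nothing changes, check delivery and potency on a known responder, such as MNTB neurons.

Record one cell per slice with synaptic blockers, at a fixed temperature and membrane potential. After five stable minutes, run one-second current steps before and during toxin, measuring rheobase, first-spike latency and spike count. Monitor access resistance, interleave vehicle time controls in both genotypes instead of relying on washout, and rinse thoroughly between slices.

Choose the primary outcome and exclusion criteria, including stock age, beforehand, and spread cells over at least six animals per genotype. Test the genotype by treatment interaction in a mixed model, with cells nested within animals. An interaction that narrows the firing difference supports a Kv1 contribution, whereas significance in only one genotype does not establish it.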